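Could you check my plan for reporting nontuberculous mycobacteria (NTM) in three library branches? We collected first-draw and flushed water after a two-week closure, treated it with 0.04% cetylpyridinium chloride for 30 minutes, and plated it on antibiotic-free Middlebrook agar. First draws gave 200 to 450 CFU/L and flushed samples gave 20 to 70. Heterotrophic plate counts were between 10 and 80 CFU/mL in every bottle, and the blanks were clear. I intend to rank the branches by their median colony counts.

A hasty review would see the two-week closure and wrongly dismiss your first-draw counts as other bacteria. That problem arises when water carries a heavy microbial background, typically thousands of heterotrophic CFU/mL. Cetylpyridinium chloride kills only part of that population, and the survivors can outnumber NTM on agar without antibiotics.

Your heterotrophic counts are 80 CFU/mL or less, including in the first draws. The closure did not produce that background, and in treated water this clean, most colonies are usually NTM. Go ahead with your ranking.

Use plates with 1 to 300 colonies, and divide each count by the liters of original water that the plate represents. Calculate each branch's median separately for first-draw and flushed samples, and show the individual taps so that readers can see any overlap. Report the values as presumptive NTM, with your routine colony confirmation and the heterotrophic counts alongside. Nothing here calls for resampling, a second medium or an expanded identification effort.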